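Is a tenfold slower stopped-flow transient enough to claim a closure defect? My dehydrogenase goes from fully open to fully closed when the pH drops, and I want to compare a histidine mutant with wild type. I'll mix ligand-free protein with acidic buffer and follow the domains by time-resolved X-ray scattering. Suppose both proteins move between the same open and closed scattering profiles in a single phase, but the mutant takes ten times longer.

Yes. Slow transients mislead when closure is inferred from capture by a trapping ligand, because a mutation can slow a step peculiar to that ligand. Pyrazole gives such a false impression of a large closure defect in horse liver H51Q alcohol dehydrogenase with NAD+. Your protein is ligand-free and the scattering follows its shape, so there is no trapping step to confuse with the motion. Fit the closed fraction against time to an exponential for each protein, and report that the mutant closes tenfold more slowly at that pH.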